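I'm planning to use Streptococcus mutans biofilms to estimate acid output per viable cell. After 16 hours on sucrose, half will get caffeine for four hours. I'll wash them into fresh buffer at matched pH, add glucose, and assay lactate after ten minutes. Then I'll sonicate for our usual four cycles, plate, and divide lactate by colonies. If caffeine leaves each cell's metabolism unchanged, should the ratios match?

The obvious concern is a difference in starting pH, but your matched buffer covers that. Look instead at dividing a bulk total by a count of objects. Every member of a group adds to the total, while the group adds just one to the count. Physiologists run into this at hyperexcitable fly synapses, where the signal attributed to one vesicle is inflated, probably because several release at once.

Your lactate comes from all the active cells, but each surviving chunk of biofilm makes one colony. And it happens that four hours of caffeine leaves these biofilms much harder to sonicate apart, apparently because an induced surface lectin crosslinks cells to glucan. I'd expect a higher treated ratio, falsely suggesting that caffeine stimulates acid production.

Set your sonication by the most resistant treated samples. Twelve cycles of ten seconds on and ten off, at full amplitude in an ice-cold cup horn, is a sensible start. Bracket that under the microscope, find the shortest run giving mostly singles and pairs, and use it throughout, once you know that it doesn't lower control viability.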